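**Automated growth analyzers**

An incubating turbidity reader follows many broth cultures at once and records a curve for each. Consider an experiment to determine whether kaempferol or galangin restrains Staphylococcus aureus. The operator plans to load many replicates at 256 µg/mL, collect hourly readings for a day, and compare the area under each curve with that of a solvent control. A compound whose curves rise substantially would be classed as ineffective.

Frequent readings cannot substitute for missing concentrations. Both flavonols inhibit S. aureus in broth, but turbidity reappears at two to four times the minimum inhibitory concentration, so one strong dose can overshoot the effective range. Because laboratories obtain different results, establish the pattern in the strain at hand. Distribute the wells across a twofold series of roughly 8–512 µg/mL, each level with an uninoculated compound blank. Subtract the blank traces and inspect every curve through 24 hours. Report the lowest dose whose curve stays flat, together with any higher doses whose curves rise.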